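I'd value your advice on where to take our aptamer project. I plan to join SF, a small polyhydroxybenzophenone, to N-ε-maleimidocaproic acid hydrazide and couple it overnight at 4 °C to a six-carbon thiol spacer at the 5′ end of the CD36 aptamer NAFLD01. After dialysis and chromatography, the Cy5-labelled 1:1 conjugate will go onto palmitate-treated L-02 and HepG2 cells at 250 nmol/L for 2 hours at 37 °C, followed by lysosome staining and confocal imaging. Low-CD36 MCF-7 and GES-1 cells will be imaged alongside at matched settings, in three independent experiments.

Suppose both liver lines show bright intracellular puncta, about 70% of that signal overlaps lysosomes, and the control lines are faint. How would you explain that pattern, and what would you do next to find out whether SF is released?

Let's draw the construct first. SF's ketone forms an acylhydrazone with the linker, the maleimide joins the aptamer's thiol, and Cy5 reports the aptamer's location. Binding to CD36, followed by endocytosis, would give us bright, largely lysosomal puncta at two hours. The remaining 30% could easily be endosomes in transit.

Could we be seeing nonspecific uptake, or dye liberated by nucleases? Either would have to be much stronger in both liver lines than in both controls. That is possible across different lineages, particularly after palmitate, but the faint controls favour receptor binding. Detached Cy5 also seems unlikely to dominate after purification and such a short incubation. A scrambled conjugate and CD36 knockdown would settle the attribution.

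The larger uncertainty is whether reaching acid frees SF. Hydrazones of diaryl ketones can hydrolyse slowly, and an ortho hydroxyl, if present, may stabilize them further. Meanwhile, nucleases could digest the aptamer and leave SF attached to a linker fragment. Our images would look much the same either way, so release needs a chemical measurement.

Our best reading is therefore CD36-mediated uptake and delivery to lysosomes, with release still untested. Next, we incubate conjugate at 37 °C at pH 7.4, 6.0 and about 4.7, and also in culture medium and lysosomal extract, sampling from zero to 48 hours. We use LC-MS/MS with authentic SF to quantify free drug, while tracking linker-bearing fragments and remaining conjugate. We keep the workup cold and near neutral, and process conjugate spiked into blank lysate to check that the assay itself doesn't cleave it.

Then we pulse cells for two hours, wash, and measure those species in cells and medium during a chase, with and without bafilomycin, normalizing to uptake. Unmodified SF that accumulates over time, and falls when acidification is blocked, would support release in acidic compartments.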